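Anyone using UltraID, an enzyme that tags nearby proteins with biotin, would assume that the brief biotin pulse used in cell lines will do for primary T cells. I read that it can leave no detectable label, possibly because the cells' own enzymes compete for biotin. Ten times the dose, given for hours, shows that the enzyme works.

Brain slices offer something similar. Keep the stimulating current low to avoid network bursts, and many cortical neurons with real input from the thalamus never fire, so they go uncounted. In both cases, a setting chosen for something else leaves a working system short of the point where it registers.

Now for my own job.

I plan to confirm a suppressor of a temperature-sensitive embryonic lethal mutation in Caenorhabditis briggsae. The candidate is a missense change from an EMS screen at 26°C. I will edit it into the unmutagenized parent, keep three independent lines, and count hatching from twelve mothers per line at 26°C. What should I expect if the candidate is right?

My setting is inherited too, and hatching, like firing, is all or nothing. The 26°C test suits the isolate, with its whole load of induced variants, as the short pulse suits cell lines. My edited worms may be the weaker responders. They could hatch almost nothing despite improved function, and I would discard the right gene. The remedy differs, though, because I need to ease the challenge instead of raising an input.

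In C. elegans, a real suppressor recreated alone can look nearly inactive at the screening temperature, probably for lack of helper variants, yet rescue clearly half a degree lower. For my species that is only a suspicion. I will cool the parent in 0.5°C steps until survivors appear, then run parent, isolate and edited lines together at every step from there to 26°C. I will also revert the candidate in the isolate, and drop it only if reversion changes nothing and the edit fails even where the parent begins to survive.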